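When does a weak response only mean a late one? Chemically stimulated horse blood produces a burst of oxidants, measurable as light, that peaks after nearly an hour. For unknown reasons, this is far later than reported for pigs or deer. A half-hour recording suited to those animals makes the horse look feeble.

Likewise, touch-insensitive worms clump after washing, while normal worms set off promptly towards an odour. Scoring both after an hour probably understates the mutants' attraction. In each case, the quicker subject has set the time allowed for the slower.

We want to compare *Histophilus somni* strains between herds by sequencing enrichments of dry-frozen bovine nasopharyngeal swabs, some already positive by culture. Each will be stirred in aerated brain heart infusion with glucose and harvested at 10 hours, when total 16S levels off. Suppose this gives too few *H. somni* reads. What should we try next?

Here too, one member's deadline comes from the performance of others. Anything still increasing at that moment looks less capable than it is. Total 16S, dominated by abundant bacteria, supplies the pig's timetable, and *H. somni* is the horse. We might blame the broth and abandon usable swabs. Worms can be left to disperse before the odour is added, but bacteria sharing a broth cannot be given a level start, so we must move the finish.

Try a later harvest before changing the medium. Despite its textbook need for CO₂ and supplements, *H. somni* can increase under these conditions. It peaks near 14 hours, well after *Mannheimia haemolytica* levels off at about 8. The timing rests on few animals, so confirm it. Incubate known-positive and known-negative swabs individually in 14 mL of broth with 1% glucose at 35°C. Pellet 1 mL at the start and every two hours from 8 to at least 16. Run species-specific qPCR, plot the two groups separately, and harvest the herd samples when the positives peak.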